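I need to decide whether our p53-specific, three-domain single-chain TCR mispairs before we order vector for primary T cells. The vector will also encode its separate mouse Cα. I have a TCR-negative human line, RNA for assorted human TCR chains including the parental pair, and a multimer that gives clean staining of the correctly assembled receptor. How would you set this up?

Multimer quality is often the first worry, but your clean staining settles it.

Think instead about how much emptier your test cell is than your destination. Binding is a contest, and a weak contestant does well when it runs unopposed. If you add only an α chain, there is no β to draw it away and no Cα to claim your receptor. You'll overestimate mispairing and may cancel a perfectly good vector.

Nearly any α rescues surface expression that way, so decide on what is left with the competitors restored. Stain the receptor's Vβ with several α chains, each with and without a full-length, nonparental β of another Vβ family. Then make a CDR3α point mutant, and verify that with Cα it is displayed but multimer-negative. Combine it with parental α, β and Cα. If multimer binding comes back, the parental Vα is replacing yours despite competition. Before ordering, confirm in primary T cells, comparing against the mutant with Cα only.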